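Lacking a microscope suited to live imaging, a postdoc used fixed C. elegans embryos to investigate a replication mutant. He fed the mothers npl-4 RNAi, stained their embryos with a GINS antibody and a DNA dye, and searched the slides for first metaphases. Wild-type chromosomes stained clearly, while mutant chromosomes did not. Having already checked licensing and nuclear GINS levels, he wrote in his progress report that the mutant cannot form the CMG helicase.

Whether detected by antibody or fluorescent tag, mitotic CMG can be lost when helicases form but never start working. He needs younger embryos, without npl-4 RNAi, caught just after meiosis II. Both faults prolong condensation in the female pronucleus, but its chromosomes lack GINS when assembly fails and retain it when activation fails. He should compare chromosomal with nucleoplasmic staining, using cdc-45 RNAi and mcm-10 deletion as the respective references, and check any retained signal for accompanying CDC-45. Fixed images cannot directly time decondensation, so he should borrow a live imaging system to confirm the delay.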